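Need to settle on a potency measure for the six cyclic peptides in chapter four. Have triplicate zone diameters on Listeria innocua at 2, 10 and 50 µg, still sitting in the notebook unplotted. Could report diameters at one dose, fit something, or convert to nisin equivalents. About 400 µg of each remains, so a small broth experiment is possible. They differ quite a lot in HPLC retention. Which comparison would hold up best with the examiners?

Use broth MICs, reported in µM. With such different retention times, zones may reflect diffusion as much as potency, and neither fitting nor nisin equivalents removes that objection.

You have enough material. Run twofold dilutions from 64 µg/mL in 100 µL of BHI, using polypropylene plates and about 5 × 10⁵ CFU/mL, and read after 20 hours at 37 °C. Duplicates on three separate days use roughly 80 µg per peptide. Include nisin, solvent and growth controls. Report the median and range, treating twofold differences as unresolved.

Plot the existing diameters against log dose as supporting data, since any change in ranking between agar and broth is worth discussing alongside retention. Keep any blanks in, and don't fit across a decline, because a hydrophobic peptide's zone can shrink or vanish at high doses. If broth proves impossible, present those plots as "activity in agar diffusion."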